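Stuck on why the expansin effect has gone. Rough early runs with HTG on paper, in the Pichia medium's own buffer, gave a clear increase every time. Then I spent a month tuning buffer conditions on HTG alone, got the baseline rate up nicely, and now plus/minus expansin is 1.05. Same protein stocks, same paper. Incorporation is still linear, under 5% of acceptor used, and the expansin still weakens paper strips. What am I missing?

My best bet is that you've tuned the pH to HTG's optimum, about 5.5, where stimulation can vanish even though the expansin is active. Bacterial expansin EXLX1 helps HTG most near 4.5 and moderately at 6 to 6.8. The reason is uncertain, and other expansins may differ.

Run the new buffer at pH 4.5, 5.5, 6.0 and 6.8 alongside the old one, checking pH in complete mock mixtures. Give each HTG alone, HTG plus expansin and HTG plus the same mass of BSA, in quadruplicate. Compare absolute rates as well as ratios, since a low baseline inflates ratios. If stimulation returns away from 5.5, work there and report the pH dependence.

Otherwise, any BSA, detergent or salt you added could be keeping HTG from being lost on the paper or tube, replacing a carrier effect of expansin. If BSA mimics expansin in the old buffer, the original boost was probably nonspecific. Real stimulation should survive excess BSA.

The new buffer could also suppress expansin binding or activity, so test strips in both. If they weaken only in the old buffer, you need compromise conditions, found by reverting one change at a time, salt first.

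If pH and BSA explain nothing and strips weaken in both, cellulose access may no longer limit HTG. Then return to the old buffer or try a more crystalline cellulose, with an inactive expansin mutant as the control if available. Do any further tuning with and without expansin.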